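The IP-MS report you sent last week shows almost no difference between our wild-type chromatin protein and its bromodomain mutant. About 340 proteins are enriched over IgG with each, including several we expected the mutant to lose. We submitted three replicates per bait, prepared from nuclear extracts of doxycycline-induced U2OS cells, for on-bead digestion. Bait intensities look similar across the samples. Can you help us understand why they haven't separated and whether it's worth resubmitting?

My best bet is that most of those 340 proteins don't depend on the bromodomain for their recovery. Both baits may pull down chromatin fragments through other domains or partners, bringing along everything on the same DNA or RNA. IgG doesn't control for that. Overexpression is the next suspect, since excess bait favours weak associations, and similar intensities don't tell us whether both are far above endogenous levels. The mutant could also retain binding or associate with the endogenous protein.

I wouldn't resubmit yet. First, we should compare mutant directly with wild type, normalised to bait, because two proteins can both beat IgG while differing severalfold. We should check replicate clustering and missing values, then look at histones and your expected partners. Abundant histones and general DNA or RNA binders with both baits would suggest bridging. Few histones with either would suggest that the extraction left the relevant chromatin behind, or that acetylation was lost.

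At your end, run a small IP and western for two expected losses and one partner that should stay. Titrate doxycycline to near endogenous expression, trying roughly 1 to 100 ng/ml. Compare extracts with and without Benzonase (about 250 U/ml with 1 to 2 mM magnesium chloride for an hour at 4 °C), and washes at 150 and 300 mM salt. Include 5 to 10 mM sodium butyrate from harvest onwards to preserve acetylation, and blot the pellet too, as wild type may preferentially remain there.

If a suitable bromodomain inhibitor exists, add it to both baits. Partners displaced from both point to residual mutant activity or endogenous protein, calling for a stronger mutation or endogenous depletion.

Resubmit once the pilot shows a difference, ideally with four replicates and, for tagged baits, induced tag-only cells as the control. If nothing separates, TurboID is better for transient contacts, while CUT&RUN would show whether the mutation changes where an otherwise intact complex binds.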